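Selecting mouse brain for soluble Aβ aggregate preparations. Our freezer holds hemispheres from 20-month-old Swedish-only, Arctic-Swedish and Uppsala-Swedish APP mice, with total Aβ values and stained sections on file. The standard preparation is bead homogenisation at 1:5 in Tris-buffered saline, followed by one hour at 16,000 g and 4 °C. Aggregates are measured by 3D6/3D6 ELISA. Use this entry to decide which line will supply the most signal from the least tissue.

1. Confirm the final spin, then look at plaque compactness. Total Aβ misleads because dense cores mostly pellet, whereas diffuse deposits seem to shed fragments that remain suspended at 16,000 g.
2. For our standard spin, try Uppsala-Swedish first. Its rapidly aggregating Aβ forms loose, extractable deposits despite the lower total. For 100,000 g work, try the other two lines, because removing large fragments can reverse the order.
3. Pilot all three, since the supporting evidence is limited and age may matter. Spin half of each supernatant at 100,000 g and assay both halves in dilution series.
4. Rank by supernatant volume times the dilution factor reaching target signal, because this measures usable yield.
5. Calculate 1 − C100/C16 from the concentrations after each spin. A high value means the signal is mostly sedimentable, so do not report it as small oligomers.
6. Keep homogenisation constant and dispense such extracts with mixing and no further clarification, because particles settle. Compare first, last and thawed aliquots.
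7. Reassess with any new antibody, since recognition of diffuse material varies.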